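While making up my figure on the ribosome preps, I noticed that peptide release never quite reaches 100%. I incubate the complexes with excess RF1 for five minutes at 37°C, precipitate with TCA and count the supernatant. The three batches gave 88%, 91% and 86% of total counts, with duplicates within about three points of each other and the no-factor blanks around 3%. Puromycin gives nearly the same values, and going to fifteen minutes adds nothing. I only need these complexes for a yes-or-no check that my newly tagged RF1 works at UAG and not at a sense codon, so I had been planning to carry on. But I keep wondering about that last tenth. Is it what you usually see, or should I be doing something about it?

Yes, 86 to 91% is normal for good complexes, so carry on. Puromycin reaches the same plateau and extra time adds nothing, so the remainder isn't an RF1 problem. It is probably peptidyl-tRNA that has dropped off or sits in unreactive ribosomes, perhaps with a little peptide trapped in the pellet.

For your check, run tagged RF1 on UAG and sense complexes with no-factor blanks, and include untagged RF1 on UAG. Add puromycin to a separate aliquot of the sense complexes to show that they can react. Expect nearly 90% at UAG and close to blank at the sense codon. In the figure, simply plot the measured percentages with puromycin alongside as the practical maximum.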